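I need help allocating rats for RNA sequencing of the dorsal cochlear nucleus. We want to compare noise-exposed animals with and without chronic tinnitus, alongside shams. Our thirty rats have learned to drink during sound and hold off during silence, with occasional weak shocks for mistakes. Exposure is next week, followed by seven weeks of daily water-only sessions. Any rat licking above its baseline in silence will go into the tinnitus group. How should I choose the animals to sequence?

Fix the follow-up first, because your expression contrast depends on those labels. Without shocks, even healthy rats drift above baseline, so your tinnitus group would include unaffected animals.

Continue each rat's mild training shock unchanged, shams included. Leave the first two seconds of silence unpunished, shock no more than half of silent licks, and allow at most two shocks per preceding band and ten per session. Tinnitus-like licking can persist under these limits. Provided shams stay within cutoff, sequence consistently positive and consistently negative rats from weeks five through seven, remembering that some negatives may have relearned suppression.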